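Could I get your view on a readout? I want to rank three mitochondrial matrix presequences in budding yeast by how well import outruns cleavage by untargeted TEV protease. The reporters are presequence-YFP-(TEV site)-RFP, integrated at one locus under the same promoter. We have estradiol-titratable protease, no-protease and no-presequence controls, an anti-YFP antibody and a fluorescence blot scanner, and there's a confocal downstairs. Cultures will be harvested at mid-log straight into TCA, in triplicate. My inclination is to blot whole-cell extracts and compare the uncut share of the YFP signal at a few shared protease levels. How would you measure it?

Each reporter leaves the ribosome with two main fates. If it enters the matrix first, it is sheltered from TEV and remains YFP-RFP. If TEV reaches it first, the RFP is left in the cytosol, while the YFP keeps its presequence and can still be imported. Either way there is one YFP per reporter, and the size of the protein carrying it records the outcome.

Could the two products be lost at different rates? Both should end up mainly in the matrix, and after presequence removal they are essentially the same pair of proteins for all three constructs. Any stability difference should therefore be largely shared and is unlikely to reorder them. The released RFP may have a quite different lifetime, but an anti-YFP blot does not count it.

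Could uncut protein be sitting outside mitochondria? At low protease levels it could, but the no-presequence control shows how much escapes cleavage without import. Doses at which that control is almost fully cut make survival a good indicator of protection, and the titration lets you compare constructs away from the floor and ceiling.

At harvest, broken mitochondria could expose protected reporter to TEV. Going straight into TCA denatures the protease and closes that route. Acid and heat can split some RFPs at the chromophore, but that product should be larger than the TEV fragment and would show up in the no-protease lanes.

On the gel, the uncut and cut species run near 55 and 28 kDa, far enough apart that presequence processing will not confuse them. Unequal transfer could bias the absolute fraction, though in the same direction for every construct. The within-lane ratio cancels loading, and fluorescence detection suits quantification.

Would the confocal add anything? It would show location, but estimating cleavage from it brings in fluorophore maturation, segmentation and the turnover of free RFP.

I would measure it as you propose, blotting the triplicate whole-cell TCA extracts and ranking the presequences by uncut YFP over total YFP at shared estradiol levels.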